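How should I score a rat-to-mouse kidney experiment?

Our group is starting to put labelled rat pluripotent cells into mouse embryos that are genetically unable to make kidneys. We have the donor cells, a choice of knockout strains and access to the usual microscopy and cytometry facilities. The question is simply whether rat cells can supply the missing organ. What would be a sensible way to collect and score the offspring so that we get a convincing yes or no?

The usual plan is to look for kidneys in newborn knockouts, but that can miss every success. Rat cells populate mouse kidneys poorly, so rescue appears only from about 30–40% tail chimerism upwards. Embryos carrying that much seem unable to develop past E14.5, however long the knockout alone would live.

Use Osr1-null hosts, in which rescue is known to be possible, and above all take them at E13.5. Log whether each embryo is alive, its host genotype and how many kidneys it has. Determine the labelled fraction of tail cells by flow cytometry, since lung is a poor guide to kidney contribution.

Next, plot kidneys against tail percentage to see where rescue begins. Do find your own cutoff, as the evidence for the quoted one is thin. Calculate nulls with kidneys divided by live null chimeras separately above and below it. A negative result from weak chimeras alone settles nothing.

To see differentiation, give explanted kidneys five to seven days of filter culture in DMEM with 10% serum, then stain for WT1, PAX2 and LTL.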